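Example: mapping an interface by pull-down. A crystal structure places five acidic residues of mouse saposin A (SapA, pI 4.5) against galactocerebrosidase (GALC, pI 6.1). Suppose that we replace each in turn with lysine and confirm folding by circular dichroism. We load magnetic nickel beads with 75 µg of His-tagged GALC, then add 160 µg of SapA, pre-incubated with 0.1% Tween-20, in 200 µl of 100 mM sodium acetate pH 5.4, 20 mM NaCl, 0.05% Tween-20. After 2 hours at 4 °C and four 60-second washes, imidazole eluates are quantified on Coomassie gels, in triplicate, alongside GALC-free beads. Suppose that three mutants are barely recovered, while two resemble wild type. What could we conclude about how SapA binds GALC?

My first thought is that lysine does more than remove a contact. At pH 5.4, SapA is net negative and GALC modestly positive, and each substitution shifts SapA's charge by up to two units. Could that alone weaken binding, wherever it sits? The acetate and NaCl give an ionic strength of roughly 100 mM, so electrostatic attraction matters, although it is screened beyond about a nanometre. More decisively, all five mutants carry about the same charge change, and two bind normally. Net charge would have to nearly abolish recovery in three while sparing the others, so position must matter.

Next I wonder about the beads and buffer. A pH of 5.4 partly protonates the His tag and could release GALC during washing, while the beads might retain some SapA themselves. But tag loss should affect all variants alike and would show in the GALC band of each eluate, and the GALC-free beads measure background. Roughly 1 nmol of GALC could retain up to about 9 µg of SapA, enough for Coomassie even with substantial losses.

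Tween-20 is not inert either, because SapA opens and assembles around detergent. A mutation could disturb that step while leaving the circular dichroism spectrum normal. However, opening mainly exposes hydrophobic surfaces, and these are polar residues that the structure independently places against GALC. Three separate failures of detergent loading are much less likely than disruption of that interface.

I would conclude that the pull-down supports the crystallographic interface in solution, with a position-specific electrostatic contribution at the three sensitive residues. The other two tolerate reversal in this assay and may be peripheral, although roughly 90 µM SapA could mask modest affinity losses. I would not assign energies to individual salt bridges, since lysine can introduce repulsion and the washes make recovery sensitive to dissociation rate.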